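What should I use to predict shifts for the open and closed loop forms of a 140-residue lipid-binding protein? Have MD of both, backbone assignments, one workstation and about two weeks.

Use SPARTA+ on your MD snapshots and average the predictions for each form. It takes seconds per structure, and DFT would cost far more while generally doing no better for backbone shifts.

- Extract 500 to 1,000 equilibrated frames per form, make the protein whole, strip the solvent, and restore standard residue and atom names, especially for histidine.
- Check your experimental referencing with LACS or PANAV, and correct for isotope effects if the sample was deuterated.
- Compare secondary shifts residue by residue, relying mostly on CA, CB, carbonyl and HA. Typical errors are about 1 ppm for carbon, 0.25 ppm for HA, 0.5 ppm for HN and 2.5 ppm for nitrogen.
- Score the loop and hinge residues where the predictions differ, since a whole-protein RMSD will bury the signal. Use the rigid core as your noise estimate.

SHIFTX2 makes a good cross-check, with its homology component switched off so that it doesn't pull both forms towards the same answer. Neither program accounts for bound lipid, so exclude residues that contact it.

This should take two or three days. Measured shifts consistently between the predictions may indicate fast exchange. If the loop moves as a rigid lid, the forms may be indistinguishable, and amide RDCs would be the better test.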